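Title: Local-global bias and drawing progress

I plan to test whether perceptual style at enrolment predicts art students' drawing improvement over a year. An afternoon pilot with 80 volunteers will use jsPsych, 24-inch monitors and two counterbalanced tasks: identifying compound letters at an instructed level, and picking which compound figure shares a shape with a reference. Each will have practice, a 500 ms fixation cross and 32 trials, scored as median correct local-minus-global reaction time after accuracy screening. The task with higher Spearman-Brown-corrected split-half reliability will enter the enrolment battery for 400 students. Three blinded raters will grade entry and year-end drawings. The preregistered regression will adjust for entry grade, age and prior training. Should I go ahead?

Several possible problems are already handled. Counterbalancing covers task order, constant browser timing delays largely cancel in a within-person subtraction, and adjusting for entry grade is a sensible way to study improvement. Eighty volunteers may not separate two similarly reliable tasks, but choosing wrongly between near equals would cost little.

The more serious risk is that both tasks measure individuals poorly, while your rule guarantees that one is selected. Local and global reaction times tend to be strongly correlated, so subtracting them removes much of the stable variation between people while adding their errors. With 32 trials, each median rests on about 16 responses at best. As a rough illustration, a trial-to-trial standard deviation of 150 ms gives an error of about 65 ms in the difference. If true bias has a standard deviation of 40 ms, reliability is below 0.3. A true correlation of 0.2 with improvement would then shrink to about 0.1, which 400 students would detect only around half the time, even before allowing for grading error.

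Your split-half analysis can expose that weakness, but only helps if a poor result can stop the task from going forward. It also cannot distinguish a lasting style from an attentional strategy adopted for one afternoon. Since enrolment can only be measured once, a weak predictor could leave you with an uninterpretable null a year later.

I would run the pilot with two changes. First, bring the volunteers back after roughly two weeks and compare the tasks on retest reliability of the difference score. Second, set a minimum in advance, around 0.7, and admit neither task unless it reaches that level, lengthening or replacing it if necessary. I think there is a substantial chance that both 32-trial versions will fall short, and I am confident that simply taking the better one is an insufficient safeguard.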